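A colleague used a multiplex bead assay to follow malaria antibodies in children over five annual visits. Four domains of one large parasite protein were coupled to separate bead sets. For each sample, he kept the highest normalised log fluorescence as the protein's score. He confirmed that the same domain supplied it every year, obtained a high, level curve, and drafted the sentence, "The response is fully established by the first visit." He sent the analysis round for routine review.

The curve supports a statement about one domain only. That domain may have plateaued or saturated its beads before the first visit, leaving the other three free to rise unseen. Confirming that it always wins cannot exclude this.

He should correlate each of the six domain pairs across visits within each child, then average the Pearson coefficients over pairs and children. Agreement no better than that of near-background proteins, if the panel has any, is a warning. He should then plot all four domains and inspect raw fluorescence. Rerunning a few sera at greater dilution would help test for an assay ceiling.

If the leader is flat while the others change, he should sum all four log signals and divide by four at every visit. The leader stays because its binding may well be real. If that mean still looks level, he should also present the leader and the rest separately.

This concern rests on limited array evidence, so his own plots must decide. Until then, the sentence should wait.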